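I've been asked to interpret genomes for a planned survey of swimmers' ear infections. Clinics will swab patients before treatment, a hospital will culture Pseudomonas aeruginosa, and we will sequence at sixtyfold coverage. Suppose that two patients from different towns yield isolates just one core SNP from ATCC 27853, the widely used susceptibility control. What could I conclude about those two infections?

My instinct would be to say that anything wild should have drifted further. But that assumes a long separation from the reference, and a culture in daily use around the world may have had many recent chances to get out. Repeated escape followed by extinction is the suggested explanation for Salmonella ATCC 14028, whose descendants occur in patients and rivers with core genomes indistinguishable from stocks.

I don't know that this Pseudomonas control does the same, and some laboratory strains show little evidence of it. If it does, calling both cultures contaminants could erase two real infections. Declaring a shared pool could be just as wrong, because unrelated sources might carry the same genome.

So the match would establish neither contamination, laboratory exposure nor a link between the patients. I would keep both as provisional cases with unresolved sources. I'd ask each handling laboratory whether it uses this control, and whether it was on the bench with either swab. I'd compare whole assemblies for engineered markers and newly acquired natural plasmids or prophages, though finding none would tell me nothing. To test for circulation, I'd look for verified recoveries by independent laboratories that don't keep the strain. Then I'd request swimming and laboratory-contact histories, and fresh swabs for culture elsewhere, before excluding either patient.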